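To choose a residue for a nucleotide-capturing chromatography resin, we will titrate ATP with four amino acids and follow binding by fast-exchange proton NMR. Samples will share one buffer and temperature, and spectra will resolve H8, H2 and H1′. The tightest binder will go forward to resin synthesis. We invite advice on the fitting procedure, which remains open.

The selection depends on a quantity that can be read through several reporters. Any one may give a tidy answer, because its internal error excludes the effect of having chosen it. Ecologists meet this when a seasonal change in plankton feeding, inferred from RNA, vanishes under a second reference database.

Here the reporters are ATP's protons, which can put the same amino acids in different orders. Trusting one could waste the synthesis.

I recommend diagnostic fits of all three, bearing in mind that extreme constants often reflect slight or nearly linear shifts. The applicants should rank by a shared Kd with the per-proton range shown, reserving separate reporting for conflicts among large, saturating shifts. The leader should keep its place as each proton is excluded. Since pooling has not been validated for such complexes, another binding assay should confirm it before resin is made.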